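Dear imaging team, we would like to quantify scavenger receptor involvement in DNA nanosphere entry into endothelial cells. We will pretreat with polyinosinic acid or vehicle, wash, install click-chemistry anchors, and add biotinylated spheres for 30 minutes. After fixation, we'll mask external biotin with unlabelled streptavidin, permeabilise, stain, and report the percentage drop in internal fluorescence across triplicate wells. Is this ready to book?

Nearly. Your calculation gives the receptors ownership of everything that one blocker changes. Wherever a blocker also reaches another contributor, that difference is a mixture. Electrophysiologists face this with gadolinium, which blocks an inward sodium leak in neurons but probably an outward current too, so the leak looks too small.

Your second contributor is the supply of attached spheres. Because it helps uptake, your error would have the opposite sign, and you would overstate the receptors' role in entry.

Pretreating these cells with uptake inhibitors, including polyinosinic acid, lowers surface binding too. Click anchors don't prevent this, and it has no established explanation. Please expect a decline in both compartments, and replace your unlabelled mask with a saturating fluorescent streptavidin of a different colour. Include an unpermeabilised well, which should show almost none of the internal colour. We'll subtract background and compare each channel, per cell, with its own vehicle value. Please also add a sphere dilution series on vehicle cells, so we can plot uptake against binding. If the treated wells sit on that curve, lost attachment could account for your whole drop.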